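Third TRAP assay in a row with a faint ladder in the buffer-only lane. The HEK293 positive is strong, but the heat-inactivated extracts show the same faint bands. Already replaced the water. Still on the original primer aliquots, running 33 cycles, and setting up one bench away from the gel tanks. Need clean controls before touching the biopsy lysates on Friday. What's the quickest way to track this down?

My bet is PCR product carryover from the gel area, possibly now in your primers. Primer dimers at 33 cycles come second. Carryover gives an even six-base ladder matching the positive, while dimers tend to be short and irregular. HEK293 extract spillover is third.

1. Today, move setup to a room that never sees PCR products. Use 10% bleach on surfaces, a fresh coat, filter tips and clean pipettes. Order new primers now if you have no untouched stock.
2. There, run triplicate blanks with all fresh reagents, including lysis buffer, then sets with only the old primers or old buffer swapped in. Include heated extract (85°C for 10 minutes), and add HEK293 last.
3. Run the panel at both 28 and 33 cycles.

If bands follow an old reagent, discard everything opened alongside it. If all blanks are clean, blame the old bench, pipettes or remaining reagents. Irregular bands only at 33 cycles suggest dimers, so use hot-start polymerase and 28 to 30 cycles. Ladders that disappear when blanks are heated before extension indicate stray extract.

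Before Friday, get one clean run that still detects about 100 HEK293 cell equivalents, so you know weak biopsies will show. Failing that, keep the lysates at −80°C and try an unopened kit in another lab.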